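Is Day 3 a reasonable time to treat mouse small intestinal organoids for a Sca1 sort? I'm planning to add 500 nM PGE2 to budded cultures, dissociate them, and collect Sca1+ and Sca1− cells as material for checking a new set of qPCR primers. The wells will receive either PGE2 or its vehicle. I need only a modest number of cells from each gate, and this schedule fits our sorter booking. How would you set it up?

Yes, treat on Day 3. PGE2 induces Sca1+ cells at that age, and that is all your sort requires.

Culture age becomes a trap when you are asking whether a second compound enhances PGE2. In these organoids, melatonin does so after pretreatment on Day 1 but not on Day 3, even though PGE2 alone works on both days. Someone screening late can therefore see a healthy positive control and throw away a real enhancer. They should pretreat on Day 1 before rejecting anything.

Your wells get only PGE2 or vehicle, so there is no enhancer to overlook. I would run it like this:

1. Seed all the wells from one passage and grow them to Day 3 as usual. Induction is somewhat weaker than in younger cultures, so plate a few spare wells to cover your cell requirement.
2. Add 500 nM PGE2 to the production wells. Give the same amount of solvent to a few wells of the same age.
3. Incubate both groups for your normal stimulation period and harvest them together.
4. Recover the organoids from the matrix, dissociate them to single cells, and filter out clumps. Keep the suspension cold afterward.
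5. Stain for Sca1 and add a viability dye. Set aside some cells without the Sca1 antibody to help place the gate.
6. Gate on live single cells. Compare the PGE2 sample with the vehicle sample to confirm that the Sca1+ fraction has risen.
7. Collect the positive and negative populations, leaving a gap between the gates, and extract RNA promptly for your primer checks.

You have no need for a melatonin reference or a comparison of dosing ages, since neither would affect what you do with these cells. If the yield comes up short, pool more treated wells. Keep your sorter booking and go ahead with the budded cultures.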